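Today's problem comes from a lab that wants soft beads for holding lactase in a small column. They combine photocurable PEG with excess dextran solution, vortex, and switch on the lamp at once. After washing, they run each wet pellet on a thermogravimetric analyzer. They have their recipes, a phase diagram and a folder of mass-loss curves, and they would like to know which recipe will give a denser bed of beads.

Think about how those curves came to exist. The vortexer apparently blended the two phases partway, and the light fixed the droplets before they could recover. You might want to read their composition from the PEG-rich end of the tie-line, but that describes equilibrium, and it can even rank these batches in the wrong order. What the pellets follow, roughly linearly, is the PEG concentration of the whole tube.

So raise that number, and be generous, because doubling it gives less than double the polymer. Try 2.2, 3.5 and 5.3 wt%, with enough dextran to stay well within the two-phase region. Cure equally promptly each time, since a half-hour pause can raise polymer content.

Swell and pack the pellets alike. Divide the mass lost around 350–425 °C by the wet mass, using enzyme-free beads. Fit polymer fraction = a + b × overall PEG, and interpolate.

Now, the evidence is narrow, and the blending is an inference. Test it by making equal overall PEG on two different tie-lines. Those pellets should nearly match.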